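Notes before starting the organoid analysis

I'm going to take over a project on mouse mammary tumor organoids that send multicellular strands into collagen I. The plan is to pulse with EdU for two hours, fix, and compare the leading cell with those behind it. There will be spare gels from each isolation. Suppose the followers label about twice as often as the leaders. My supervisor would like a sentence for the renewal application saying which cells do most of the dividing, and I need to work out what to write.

I'm tempted to write that followers divide twice as often, but EdU only tells me who is copying DNA. In these organoids, a roughly twofold follower excess in EdU can accompany evenly spread mitoses. Forward movement during G2 might explain that, as might altered phase durations at the tip. Other labs' findings are mixed, so our own gels have to settle the wording.

I'll give the spare gels 10 µM EdU for 2 hours at 37 °C, fix immediately, detect EdU and then stain for phospho-histone H3. I'll score up to eight cells from each tip, pooling ranks 5–8, across independent isolations. Mitoses are scarce, so I'll need plenty of strands.

For each rank, I'll calculate the fraction positive for each marker and divide the mitotic fraction by the EdU fraction. If the profiles agree, EdU can support the sentence. If the ratio climbs toward the tip, I'll write from the mitotic counts. Should those be level, I'll say that followers are more often in S phase while mitoses are evenly distributed.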